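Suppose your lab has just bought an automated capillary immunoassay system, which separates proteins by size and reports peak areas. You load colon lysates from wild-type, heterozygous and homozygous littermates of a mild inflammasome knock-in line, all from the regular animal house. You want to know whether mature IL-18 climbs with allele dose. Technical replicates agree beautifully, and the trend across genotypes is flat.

Now, that precision tempts you to declare the allele silent. But the instrument cannot tell you why a molecule was made. Every one of these mice has commensals inducing IL-18, enough to cover a small genetic effect, even among siblings sharing a cage.

You have to change the animals. Rederive the line germ-free by embryo transfer, intercross heterozygotes in isolators, and verify sterility. Expect the wild-type peak to sink almost to baseline, so that a peak maintained by the mutation can stand out.

Keep matched, normally colonized mice of each genotype as well, because some mutations may need microbes to act. Run whole-colon lysates together at equal protein loading, one mouse per capillary, and integrate the mature peak separately from the precursor. Subtract wild type from each mutant genotype within each housing, then test whether the germ-free gap exceeds the colonized gap.

I should warn you that the evidence is slim and covers only homozygotes. Check that your wild-type peak really collapses, and treat the heterozygotes as an open question.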